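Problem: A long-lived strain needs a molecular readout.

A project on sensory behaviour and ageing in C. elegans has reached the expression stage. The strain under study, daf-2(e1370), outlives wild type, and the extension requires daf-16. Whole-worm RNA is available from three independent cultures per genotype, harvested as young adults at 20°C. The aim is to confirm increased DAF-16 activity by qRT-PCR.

The usual first move is to measure sod-3 and mtl-1 and look for induction, and here that is the right move. These reporters can mislead in sensory cilia mutants such as daf-10, where they stay flat despite DAF-16-dependent phenotypes and the signature lies mainly in lowered repressed targets. This strain, however, carries a mutation in the insulin/IGF-1 receptor gene daf-2, the very setting in which both reporters are well established.

Run the two genes alongside several stable reference genes, with no-template and no-reverse-transcriptase controls. Obtain ΔCt by subtracting the average reference Ct from the target Ct. Subtract the wild-type ΔCt from the mutant value, and express the fold change as 2^(−ΔΔCt). Perform statistics on ΔCt across the independent cultures.

A clear rise in both transcripts supports increased DAF-16 activity, and its loss in a daf-16; daf-2 double mutant confirms the dependence. If neither rises, check genotype, staging, RNA quality and primer efficiency. There is no need to redesign the panel.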